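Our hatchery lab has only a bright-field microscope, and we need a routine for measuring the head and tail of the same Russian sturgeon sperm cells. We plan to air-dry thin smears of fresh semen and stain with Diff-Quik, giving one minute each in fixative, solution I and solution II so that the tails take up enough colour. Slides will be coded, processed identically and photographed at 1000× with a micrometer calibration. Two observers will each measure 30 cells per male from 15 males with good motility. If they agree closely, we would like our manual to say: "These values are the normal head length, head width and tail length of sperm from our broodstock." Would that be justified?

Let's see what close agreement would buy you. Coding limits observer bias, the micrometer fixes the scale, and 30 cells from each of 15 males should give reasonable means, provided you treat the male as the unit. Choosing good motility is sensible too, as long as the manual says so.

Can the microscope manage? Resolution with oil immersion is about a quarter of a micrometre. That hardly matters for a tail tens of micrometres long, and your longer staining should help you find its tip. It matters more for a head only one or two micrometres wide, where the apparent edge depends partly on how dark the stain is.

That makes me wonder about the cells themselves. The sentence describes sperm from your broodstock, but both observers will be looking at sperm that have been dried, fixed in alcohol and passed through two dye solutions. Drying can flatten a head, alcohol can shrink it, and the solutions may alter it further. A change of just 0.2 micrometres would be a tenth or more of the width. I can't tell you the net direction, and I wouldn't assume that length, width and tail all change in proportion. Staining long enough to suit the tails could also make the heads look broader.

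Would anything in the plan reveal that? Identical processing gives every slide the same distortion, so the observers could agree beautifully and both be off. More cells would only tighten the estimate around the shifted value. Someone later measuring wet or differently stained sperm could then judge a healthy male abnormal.

And if the stain deforms heads badly, even comparisons within your hatchery could partly reflect how cells react to it. So the choice turns on how sturgeon heads tolerate Diff-Quik, which I couldn't predict from its ingredients. It took an experiment to show that they tend to swell, even after the fixative, and that a minute in each solution swells them plainly without colouring the tails well. No timing tried so far has delivered both a natural head and a clear tail. The record is slim and largely judged by eye, so I can't offer a percentage to subtract.

That means the sentence isn't justified, and rewording it would leave you with a catalogue of swollen cells. I'd replace the stain with Spermac, whose measurements tend to lie near those from electron microscopy. Immerse smears in fixative for 5 minutes, dry them for 15 minutes at 37 °C, and give 1 minute apiece in A, B and C, each followed by tap water.

Start with a few trial slides, and look at unstained sperm from the same males under reduced condenser aperture to see whether staining has broadened or rounded the heads. If it hasn't, your sampling and two-observer design can supply the manual's values, with the method stated.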